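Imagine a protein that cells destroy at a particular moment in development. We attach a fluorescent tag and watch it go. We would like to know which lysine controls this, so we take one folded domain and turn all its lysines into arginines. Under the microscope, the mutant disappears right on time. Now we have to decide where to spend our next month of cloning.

Test that domain's best lysines one at a time, and as a small set, choosing those with evidence of ubiquitination. Why go back? Because substitutions can cancel each other. One may protect the protein while the rest undo that protection, possibly by disturbing its structure. Cross off the domain and you may discard the answer.

Then look earlier, before destruction begins, and compare mutant and wild-type levels. Losing a protein that was scarce already tells you little, although normal levels guarantee nothing. We don't know how common this cancellation is, so check with the single mutants.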